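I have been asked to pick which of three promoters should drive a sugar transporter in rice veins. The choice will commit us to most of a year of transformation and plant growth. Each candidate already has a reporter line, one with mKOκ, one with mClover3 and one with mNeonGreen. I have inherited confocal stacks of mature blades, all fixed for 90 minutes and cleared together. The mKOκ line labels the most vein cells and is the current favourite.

My ranking could simply reflect which protein survives ClearSee. Ninety minutes preserves mKOκ, as it does mTurquoise2 and tdTomato, but shortchanges mClover3. I will redo that line, razor-scraping the adaxial face before three hours in fresh 4% formaldehyde with 0.1% Silwet L-77. I will maintain vacuum, releasing and reapplying it five times at first and every 15 minutes afterwards.

Neither scraping nor overnight fixation will save enough mNeonGreen, so that candidate needs live imaging. With the losses unquantified, I cannot correct the old counts. I will examine scraped living pieces of all three before recommending a promoter.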